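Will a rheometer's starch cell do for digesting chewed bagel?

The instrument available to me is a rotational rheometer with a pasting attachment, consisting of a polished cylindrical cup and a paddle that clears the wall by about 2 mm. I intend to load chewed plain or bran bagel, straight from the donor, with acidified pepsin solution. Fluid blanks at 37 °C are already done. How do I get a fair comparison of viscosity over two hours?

Best answer: Add three narrow, upright baffles at even intervals around the cup, sized to leave about 1 mm between them and your unmodified paddle. With your clearance, plastic strips 1 mm thick and 1 mm wide should be about right.

Your cell shares the weakness of a Rapid Visco Analyser cup. A sticky wad of bagel can slide around the polished wall with the rotor, so the torque need not reflect a mixed digest. Fixed strips resist the wad while the paddle pulls it apart. A smaller rotor would probably make matters worse.

Turn the paddle by hand to exclude contact, and soak-test the attachment in warm acid. Match solids at 12.5% and try 120 rpm. That speed is borrowed from the other instrument and unverified in yours, so stop a practice run to see whether the wad has dispersed before settling on it.

Save unfiltered readings every second. Momentary torque peaks probably signal pieces passing a strip, and their fading gives a rough guide to disintegration. Compare the underlying final viscosities only within this setup, since the factory calibration assumes a bare wall.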